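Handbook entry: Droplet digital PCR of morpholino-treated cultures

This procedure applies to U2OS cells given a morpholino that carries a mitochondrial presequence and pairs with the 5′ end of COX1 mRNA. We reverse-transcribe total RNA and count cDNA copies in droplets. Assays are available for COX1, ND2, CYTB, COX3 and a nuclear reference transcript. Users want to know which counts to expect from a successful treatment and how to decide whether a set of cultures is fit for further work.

The usual approach is to accept cultures whose COX1 counts stay level, since morpholinos do not cut RNA. That rule can reject successful treatments. In cultured human cells, blocking COX1 this way can deplete its mRNA quickly and substantially. The evidence comes from hybridization counting in one cell line, and related findings elsewhere are mixed, so establish the response here.

1. Titrate from about 2 µM conjugate with an endosomal delivery reagent, because uptake varies among cell types. Target roughly the first 40 nucleotides.
2. Label newly made mitochondrial proteins under emetine, which stops cytosolic translation. COX1 synthesis should drop within three hours, whereas existing protein takes days to decline.
3. Collect RNA at 4, 24, 48 and 72 hours. Judge specificity by 48 hours, because other mitochondrial transcripts may slip slightly afterward.
4. Divide COX1 copies by reference copies, then divide the treated ratio by the control ratio. Do this for the nuclear reference and each untargeted mitochondrial transcript, since selective loss should appear against both kinds. Count mitochondrial DNA to exclude template loss.
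5. Run a morpholino that binds about 200 nucleotides in, and verify that it spares translation. It should also spare the mRNA. Unlike a scrambled oligo, it tests binding alone.
6. Give thiamphenicol alone and with the blocker, measuring synthesis and RNA. Loss with the drug but not the internal oligo supports impaired translation as the cause, and the combination may deepen it. However, ribosome inhibitors lower, raise or spare this mRNA in different labs for unknown reasons, so a negative result does not establish an artifact.
7. For ribosome fractions, harvest early and divide the bound fold change by the input fold change, so that depletion does not inflate a loading defect.
8. Repeat these checks in cells for every new target. Transcripts respond differently, and silencing in isolated mitochondria leaves mRNA levels unchanged.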